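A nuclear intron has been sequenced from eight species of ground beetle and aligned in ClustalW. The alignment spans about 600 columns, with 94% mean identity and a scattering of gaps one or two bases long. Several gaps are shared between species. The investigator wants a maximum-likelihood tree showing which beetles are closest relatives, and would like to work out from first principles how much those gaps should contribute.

Code the gaps as missing when estimating the branching order. The reason begins with independent insertions, which belong in separate columns. Because gaps cost more than mismatches, ClustalW tends to merge nearby ones. An indel likelihood assumes each column has one origin, so it fits false histories to the merged bases. Even at 94% identity, this can turn its advantage into a slight deficit. Its advantage on normalized branch scores can persist, so decide about lengths separately. The evidence is limited to small simulations; check by simulating similar introns, realigning them, and scoring both treatments.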